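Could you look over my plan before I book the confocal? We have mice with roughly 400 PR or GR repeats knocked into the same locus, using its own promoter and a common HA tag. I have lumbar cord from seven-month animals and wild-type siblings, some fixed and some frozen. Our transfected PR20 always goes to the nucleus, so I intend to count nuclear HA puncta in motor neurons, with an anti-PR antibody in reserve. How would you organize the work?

Hold the booking until you have tested the frozen cord. I expect cytoplasmic HA staining in the GR mice and nothing above background in the PR mice. Overexpressed PR20 is a poor guide to long polyPR at endogenous levels. Your reserve antibody may fail too, because both stains need enough accessible epitope in fixed tissue.

First, compare transcripts by quantitative RT-PCR, priming across an upstream exon junction and within HA. Use 2^(−ΔΔCt), normalized to a housekeeping gene and then the GR line.

Next comes the decisive protein test. Homogenize cord in RIPA containing 2% SDS, sonicate, and centrifuge for 20 minutes at 13,000g at room temperature. Test the supernatant in sensitive PR and GR sandwich immunoassays, with wild type and the opposite line as controls.

Then try both antibodies on a few sections, ideally including tissue with known polyPR aggregates. The evidence behind my prediction is narrow, and this checks it cheaply. Count puncta only if signal exceeds wild type. If only the lysate shows protein, report expression with unknown localization and continue phenotyping.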